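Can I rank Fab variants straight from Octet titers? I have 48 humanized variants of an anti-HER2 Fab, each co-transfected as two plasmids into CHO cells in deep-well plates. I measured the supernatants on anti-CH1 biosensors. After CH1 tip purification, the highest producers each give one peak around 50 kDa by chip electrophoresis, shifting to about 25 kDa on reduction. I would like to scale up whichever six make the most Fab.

Check your leading candidates by non-reduced intact LC-MS before choosing. For each, look for Fd–light, Fd–Fd and light–light, where Fd is VH-CH1. Add the chain masses, subtract 2 Da per disulfide and allow for modifications.

Your sensors and tips both recognize CH1. Some humanized Fd chains avoid BiP retention and get secreted as disulfide-bonded homodimers despite co-transfected light chain. These register as titer and give Fab-like chip peaks, and adding SEC-MALS or a thermal shift would not expose them. Because the tendency depends on sequence, it could reorder your ranking. How often it occurs is not established.

Where you find just Fab and Fd dimer, resolve the reduced chains and measure the calibrated molar Fd:light ratio, R. The dimer fraction is (R−1)/(R+1), so rank on purified yield multiplied by 2/(R+1), which approximates Fab yield. Wells given only heavy-chain plasmid will also flag susceptible variants, without quantifying contamination.

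If a favorite is affected, try fivefold excess light-chain plasmid, then retest its intact mass and HER2 binding.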